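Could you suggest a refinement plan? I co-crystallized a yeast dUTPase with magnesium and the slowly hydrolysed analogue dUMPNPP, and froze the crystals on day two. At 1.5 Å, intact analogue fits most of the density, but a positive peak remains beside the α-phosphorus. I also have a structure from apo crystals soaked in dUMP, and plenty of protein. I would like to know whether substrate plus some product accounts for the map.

Take your product model from identical dUMPNPP co-crystals, aged without fresh analogue until omit maps lose the β- and γ-phosphates but retain the monophosphate. Build that phosphate from density. Product formed in place can keep its inverted pose, with the new oxygen on the attack axis, even without ordered magnesium or leaving group. Soaked dUMP can relax, leaving your peak unexplained and falsely suggesting a pentacovalent intermediate. The evidence comes from one enzyme, so compare both poses yourself. Then refine substrate at occupancy q and aged product at 1 − q, both tetrahedral.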